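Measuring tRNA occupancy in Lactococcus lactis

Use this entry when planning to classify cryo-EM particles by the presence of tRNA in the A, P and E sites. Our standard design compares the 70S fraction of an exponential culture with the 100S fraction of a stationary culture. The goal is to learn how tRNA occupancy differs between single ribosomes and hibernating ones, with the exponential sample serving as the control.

1. Finish the preparation before judging it. Run the 10–40% sucrose gradient at 125,000×g for 80 minutes, collect the 70S peak, and dialyze at 4 °C in buffer containing 15 mM magnesium acetate. You need to assess the material that will actually be frozen.

2. Make a screening grid, however clean the trace looks. This is the essential step. At least one L. lactis strain gives abundant 100S dimers on grids after this procedure, despite exponential growth. Boxed individually, their halves could enter your tRNA classes as single ribosomes and distort the control. Do this with other purification protocols too.

3. Count a few hundred ribosomes in thinly populated areas. Crowding makes unrelated particles look paired.

4. Score only pairs joined at their 30S subunits, and verify the junction in 2D class averages. This is how long-form hibernation promoting factor (HPF) connects ribosomes, so other contacts do not qualify.

5. Log twice the dimer count divided by the total ribosome count. Each dimer contributes two ribosomes to an occupancy table. Label the value as a grid measurement, because it does not give the composition of the solution.

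6. Replace the control if dimers are frequent. Start by trying a strain without HPF or without its C-terminal domain, and repeat steps 1–5 to see whether the change has worked.

7. Keep a rejected fraction if you also need a dimer map. It can provide around half the usable dimers per micrograph that the stationary 100S fraction does. Classify the two sets jointly, and merge them for that map if they mix across classes. Pick by hand if automatic picks are miscentered or monomers remain. Budget for extra work that may not improve resolution, and retain the source labels for occupancy counts.

8. Approve the control only when dimers are rare. Enter their level in the occupancy report so that readers know the background, then begin full collection.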